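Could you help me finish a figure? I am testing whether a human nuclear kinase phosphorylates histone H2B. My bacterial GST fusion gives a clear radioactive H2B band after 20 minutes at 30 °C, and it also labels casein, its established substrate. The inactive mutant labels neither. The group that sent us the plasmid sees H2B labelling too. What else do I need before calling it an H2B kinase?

Your priority is to see whether the band survives without GST. Fusion preparations can have extra substrates despite normal casein activity. Inactivating the kinase removes those signals too, and the other group's identical construct could share the artefact. This is known from a single kinase, so I cannot give you odds.

Divide one preparation into protease-treated and mock-treated portions. Clear the protease and released GST, and verify cleavage and integrity by Coomassie staining. Add a small-tag version, preferably from another host. Titrate each form, then compare H2B and casein at one molar concentration in the linear range, with identical incubations and exposures.

Plot the background-corrected H2B-to-casein ratio. If it holds steady, claim direct phosphorylation in vitro and give the relative efficiency. If H2B alone drops out, describe an activity of the tagged preparation. If casein drops out too, you may have harmed the enzyme.

Finally, try nucleosomes, and titrate any kinase known to modify the same site alongside yours. A role in cells will need separate evidence.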